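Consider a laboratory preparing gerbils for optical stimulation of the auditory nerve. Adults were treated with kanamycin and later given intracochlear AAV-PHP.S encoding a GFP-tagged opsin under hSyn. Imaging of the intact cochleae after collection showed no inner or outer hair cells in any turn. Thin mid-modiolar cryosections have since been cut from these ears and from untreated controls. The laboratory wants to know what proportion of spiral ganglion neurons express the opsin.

The existing cryosections are suitable. Each passes through the ganglion at several turns and provides many neurons to score.

Section orientation becomes a concern when inner hair cells are present. This vector can label them despite its neuronal promoter, and thin sections sample their row too sparsely to exclude that. Such ears call for 220 µm sections perpendicular to the modiolus. Here no hair cells remain, so there is no row to examine, and ordinary counting can proceed.

Stain for parvalbumin and GFP, choosing sections far enough apart to avoid scoring a cell twice. Outline the ganglion in each turn and identify neurons before viewing the GFP channel. Set the positivity threshold using untreated tissue imaged with identical settings. Divide GFP-positive neurons by all neurons, and summarise the values by turn and by animal.

Report neuronal density beside this fraction, because deafening and injection can both cost neurons. Total density divided by control density gives survival, while positive density divided by control density shows how much of a normal population carries the opsin.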